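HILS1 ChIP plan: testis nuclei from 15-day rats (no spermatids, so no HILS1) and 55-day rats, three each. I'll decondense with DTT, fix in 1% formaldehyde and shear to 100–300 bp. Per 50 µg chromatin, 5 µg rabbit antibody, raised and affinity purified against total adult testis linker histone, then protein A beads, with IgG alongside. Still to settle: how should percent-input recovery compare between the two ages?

Consider what a linker histone experiences in your protocol. It binds DNA reversibly, so while the unfixed nuclei sit in DTT it can let go and rebind elsewhere. DTT mainly opens disulfide-linked chromatin in late spermatids, and a brief, low-salt treatment should leave much of the linker histone bound. Some redistribution is plausible, but wholesale loss is unlikely. Keep that wait short and wash out the DTT before formaldehyde fixes the protein wherever it then sits.

After shearing, the histone meets an antibody raised against total adult testis linker histone. That mixture includes somatic H1 subtypes and H1t as well as HILS1, and affinity purification against the same mixture retains antibodies to all of them. An H1 molecule from a 15-day Sertoli cell, spermatogonium or early spermatocyte will therefore be bound and carried onto protein A with its DNA, just as HILS1 from an adult spermatid will.

For the young testis to behave as a negative control, nearly all the effective antibody would have to recognise HILS1 alone, and nothing in its preparation selects for that. Other H1 proteins cover much of the genome at both ages, whereas HILS1 occupies only a subset of adult spermatids. Your IgG control won't expose this, because the binding is true antigen recognition.

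Expect recovery well above IgG at both ages and of broadly similar magnitude, rather than an adult-only signal. The exact ratio will depend on cell composition and antibody preferences, so even a higher adult value couldn't be assigned to HILS1. Switch to an antibody against a HILS1-unique peptide, and check on blots that it detects HILS1 in 55-day extracts without recognising other H1 subtypes, including H1t. With that reagent, 15-day recovery should fall to about the IgG level while 55-day recovery stays above it.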